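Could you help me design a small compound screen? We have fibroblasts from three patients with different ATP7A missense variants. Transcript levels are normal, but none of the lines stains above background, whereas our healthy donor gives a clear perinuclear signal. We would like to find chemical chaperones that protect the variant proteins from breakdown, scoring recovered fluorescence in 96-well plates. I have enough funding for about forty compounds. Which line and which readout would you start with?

First establish whether there is any breakdown to prevent. Endogenous ATP7A is visible mainly because it gathers in the trans-Golgi network, so a full complement of dispersed protein can look blank. Given your normal RNA, I would suspect that first. Your screen could otherwise try to restore protein that was never lost.

1. Before buying compounds, run a Western blot of all three lines beside healthy and ATP7A-deleted cells, with equal loading. This decides the project.
2. If a band is normal, restain that line with a Golgi marker after copper chelation. If it stays blank, assign it to trafficking studies and leave it out of the stabiliser screen.
3. If a band is weak or absent, sequence RT-PCR products across the affected exon. Exon skipping can occur without lowering total RNA.
4. If splicing is normal, compare cultures grown at 30 °C and 37 °C on one blot. More protein at 30 °C supports a folding defect and identifies your best candidate.

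Score compounds by blot, since fluorescence mixes amount with location. Then test function separately, because extra protein may still be inactive.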